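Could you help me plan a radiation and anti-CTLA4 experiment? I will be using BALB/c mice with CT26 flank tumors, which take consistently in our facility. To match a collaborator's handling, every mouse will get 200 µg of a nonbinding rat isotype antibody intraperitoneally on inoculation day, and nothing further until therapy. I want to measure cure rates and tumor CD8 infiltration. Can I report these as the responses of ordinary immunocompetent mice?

The usual approach is to treat established tumors and assume that the host's immunity is intact. Its flaw is that it ignores anything done to help the graft take. For instance, a single dose of depleting anti-CD8 at inoculation makes at least one antigenic pancreatic line establish reliably, and the CD8 cells come back in around three weeks. Restored numbers can mislead, however. In some models, briefly blocking lymphocyte trafficking at implantation prevents cures by radiation plus anti-CTLA4 even after blood counts normalize. Anti-CD8 prevents them when treatment starts before counts recover, while failure at three weeks remains an open question. Anyone using that aid needs undepleted treated controls and CD103 staining of tumor-specific CD8 cells.

Your day 0 injection is a nonbinding isotype. It neither removes CD8 cells nor blocks their movement, so the early response proceeds and the standard design is right.

1. Implant your usual cell dose, give the isotype as planned, and record its clone and lot.
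2. Measure tumors with calipers two or three times a week, calculating volume as length times width squared, divided by two.
3. At your predefined starting size, randomize mice to control, radiation, anti-CTLA4 or the combination, balancing volumes across arms.
4. Assign separate animals in each arm to tissue collection, so that harvesting does not bias the cure rate.
5. Deliver your standard treatment schedule, with matching handling for controls.
6. Collect the designated tumors on one fixed day after treatment, and count live CD8 T cells per milligram by flow cytometry.
7. Follow the remaining mice blind to group, within humane endpoints, using a tumor-free period chosen in advance to define cure.
8. Compare the arms and report effects with confidence intervals.

Mention the isotype injection in your methods, and report these animals as ordinary immunocompetent hosts.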